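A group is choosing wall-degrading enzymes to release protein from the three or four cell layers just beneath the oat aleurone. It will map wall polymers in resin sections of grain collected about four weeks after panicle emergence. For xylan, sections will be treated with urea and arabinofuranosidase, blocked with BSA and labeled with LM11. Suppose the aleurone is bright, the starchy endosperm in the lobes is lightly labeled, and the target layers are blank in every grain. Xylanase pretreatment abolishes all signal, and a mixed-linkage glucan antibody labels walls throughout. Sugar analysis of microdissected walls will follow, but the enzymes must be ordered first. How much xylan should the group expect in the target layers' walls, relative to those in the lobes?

Start with what a blank wall tells us. LM11 reports xylan that it can reach and recognize at the section surface, so darkness could mean that the polymer is missing, disguised or covered.

Could the labeling simply have failed? The bright aleurone says otherwise, and the loss of signal after xylanase shows that the antibody is binding the right polymer. A sectioning accident would hardly strike the same layers in every grain. Immaturity is also a weak explanation, since the lobes already contain detectable xylan.

Could arabinose side chains disguise the backbone? That is possible, but LM11 tolerates some substitution, and the urea and arabinofuranosidase treatment should reduce that obstacle.

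Now consider what is special about these cells. In oats, the walls just beneath the aleurone are typically thick and very rich in mixed-linkage glucan. Nothing in the pretreatment digests that glucan, so it could cover xylan most effectively exactly where the blank appears. The lobes are only lightly labeled, so a little extra covering would erase a similar signal. The xylanase control cannot expose this problem, because it only tests signal already visible. Likewise, the glucan antibody shows that glucan is accessible, while saying nothing about what lies within it.

The blank therefore gives little reason to think these cells make less xylan than their neighbors in the same tissue, although extra glucan could dilute its share of the wall.

I would expect roughly as much xylan per area of wall as in the lobes, probably forming a somewhat smaller fraction by weight, and would order xylanase along with a glucan-degrading enzyme such as lichenase. When they arrive, the one check is to repeat LM11 labeling on adjacent sections with and without lichenase pretreatment, expecting digestion to reveal signal. I am fairly confident that xylan is present, but only moderately sure of the amount, since masking remains an inference until it is tested.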